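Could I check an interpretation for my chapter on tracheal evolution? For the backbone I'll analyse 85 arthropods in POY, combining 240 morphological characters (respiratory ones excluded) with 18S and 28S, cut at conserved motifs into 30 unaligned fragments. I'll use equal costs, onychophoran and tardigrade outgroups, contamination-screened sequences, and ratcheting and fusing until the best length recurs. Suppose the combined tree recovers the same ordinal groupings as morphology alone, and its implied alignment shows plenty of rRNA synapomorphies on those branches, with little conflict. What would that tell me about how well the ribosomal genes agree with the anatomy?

The answer depends on whether the ribosomal data had a fair opportunity to disagree. Some possible sources of false agreement are already well covered. Screening makes contaminant sequences unlikely, and repeatedly reaching the same length with ratcheting and fusing is reasonable evidence of an adequate search. Excluding respiratory characters protects your later reconstruction of tracheae from circularity. Cutting at conserved motifs does constrain homology, but those anchors are the least ambiguous parts of the genes and should not particularly favour the anatomical groups.

The difficulty lies in where the implied alignment comes from. POY chooses nucleotide homologies and the tree together, minimising their total cost, and in your analysis morphology helps choose that tree. The alignment is then traced from the transformations on the winning topology. In the length-variable regions of 18S and 28S, many placements of gaps cost nearly the same, so bases can be lined up as shared changes on whichever branches are being evaluated. A competing tree would generate its own alignment, quite possibly also rich in synapomorphies and low in conflict. Counting those characters, or bootstrapping that matrix, would partly return the assumption used to build it.

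Nor does the matching topology settle things. Although nucleotides greatly outnumber your 240 characters, conserved sites may say little about deep branches, while variable regions may accommodate several arrangements cheaply. Morphology could then decide the outcome. You could obtain your result with genes that agree strongly, are indifferent, or moderately prefer something else.

I would read it as showing only that, under equal costs, the ribosomal data did not overturn the morphological groupings. I am quite sure it cannot establish independent agreement, although that agreement may be real. Before claiming it in the chapter, analyse the same thirty unaligned fragments without morphology, using the same settings, and describe as corroborated only those groupings that the genes recover by themselves.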